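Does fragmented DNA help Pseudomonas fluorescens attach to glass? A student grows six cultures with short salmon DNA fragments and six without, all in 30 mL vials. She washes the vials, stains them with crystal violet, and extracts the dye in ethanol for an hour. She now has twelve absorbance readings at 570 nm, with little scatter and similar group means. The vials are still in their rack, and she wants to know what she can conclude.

Start from how a reading arises. A vial binds a dye mass M, and ethanol releases a fraction r into a volume V. With standard-curve slope k, the blank-corrected absorbance is A = krM/V. At equal volumes,

A(DNA)/A(control) = [r(DNA)/r(control)] × [M(DNA)/M(control)].

The readings therefore compare bound dye only if both groups release the same fraction. Added DNA may change how tightly the layer holds dye, so a fall in r can cancel a rise in M. Replication and a linear instrument cannot expose this, because the missing mass, (1 − r)M, is still on the glass. She must measure it.

1. Drain the vials and compare their remaining color against white paper.
2. Add 10% (v/v) acetic acid to all twelve, including any that look clean. Match the ethanol volume, typically 5 mL, and make sure it reaches the whole ring.
3. Elute for one hour and read at 570 nm against acetic acid.
4. If color persists, repeat for both groups until readings approach the blank.
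5. Take uninoculated vials, with and without DNA, through the whole procedure, and subtract the matching blank from each reading.
6. Prepare dye standards in each solvent, since k depends on the solvent. Convert each reading with mass = A × dilution factor × V/k.
7. Add each vial's masses to estimate M, then calculate r = ethanol mass/M.
8. Compare the groups for both fractions and the total, and report them all.

If recovery is nearly complete or equal across groups, ethanol alone was adequate. Otherwise, rely on the totals, and call staining unchanged only if the confidence interval for their difference excludes a meaningful effect. Crystal violet also binds DNA and other matrix material, so a claim of more attached cells needs independent confirmation.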